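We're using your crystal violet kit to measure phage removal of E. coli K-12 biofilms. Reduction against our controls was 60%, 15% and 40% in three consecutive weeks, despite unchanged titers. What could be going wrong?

My best bet is that the starting biofilm varies between weeks. Compare raw control absorbances across your three runs first.

1. If the controls shifted, standardize inoculum density, medium batch, temperature and growth time. K-12 often forms weak biofilms, so small differences swing the percentage.
2. If replicates scatter, suspect rinsing or evaporation. Pipette gently against the wall and fill the outer wells with water.
3. If only treated wells shifted, resistant cells may be regrowing. Fix the exposure time and compare 4 to 6 hours with overnight.

Next time, use three independent cultures with six wells per condition, give controls an equal volume of the plain medium your lysate is in, and stain a spare plate when treatment starts. If your controls currently get heat-killed lysate, check them against plain medium, since in some systems it increases biofilm and exaggerates removal. If variation persists, count viable attached cells, since crystal violet also stains dead cells and matrix.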